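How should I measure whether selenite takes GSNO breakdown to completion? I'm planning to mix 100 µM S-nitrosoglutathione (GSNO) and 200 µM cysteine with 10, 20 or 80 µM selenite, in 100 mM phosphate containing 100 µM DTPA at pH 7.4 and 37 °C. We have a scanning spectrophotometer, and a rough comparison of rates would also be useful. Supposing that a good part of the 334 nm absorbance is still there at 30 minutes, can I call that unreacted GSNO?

No. At all three doses, absorbance will fall as GSNO decomposes and then rise as secondary products form. At 10 µM, expect the turn at about five minutes and a plateau by about fifteen, so even a completed reaction can look stuck. The products absorb across roughly 250–600 nm, and subtracting A500 does not remove their contribution. Do this instead.

1. Add runs at 0.5–3 µM selenite, where extent is readable. They will be slower and will not tell you the extent at your higher doses. Don't assume that a compromise between 3 and 10 µM is safe.

2. For every run, record GSNO alone in a 1 cm cuvette. Add selenite, then cysteine, and save a full spectrum every 30 seconds for 30 minutes.

3. Include controls without selenite and without GSNO. Cysteine and selenite make absorbing products on their own, but GSNO may alter that process, so don't assume that this blank can be subtracted.

4. Plot A = A334 − A500 and calculate the fraction decomposed as (A_start − A_min)/A_start. Look at the spectra for loss of the 334 nm band. Where the trace turns upward, the fraction is a lower bound, since products may be contributing before the turn.

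5. To compare rates, fit just the descending part to A(t) = c + a·exp(−bt) and compare b. This is workable, though overlapping product absorbance may bias it.

6. Confirm nitric oxide release with the Griess assay, looking for more nitrite than in the controls. Recovery may be only around 70%, and that alone is no evidence of leftover GSNO.

Base your measurement of extent on the low-selenite traces. For 10, 20 and 80 µM, state that at least the calculated fraction had decomposed by the time of the minimum, and give that time.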